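Long nerve branches on an ageing fly's flight muscle might be read as healthy, and that would be a mistake. The usual stain marks nerve membrane whether or not its synapses survive, and branches can grow while synaptic proteins disappear. Only staining for those proteins shows the loss.

More generally, evidence that a carrier is present says little about the working parts it should contain.

Try this exercise.

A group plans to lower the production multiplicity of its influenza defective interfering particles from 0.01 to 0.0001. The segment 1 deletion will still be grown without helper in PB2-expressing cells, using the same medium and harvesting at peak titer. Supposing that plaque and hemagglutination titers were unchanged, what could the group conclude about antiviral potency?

The solution begins with what these assays need in order to give a signal. When a signal requires less than the intended function does, losses go unseen and performance is overrated. The particle corresponds to the nerve branch, and its interfering segment to the synapse. The group could conclude that particle yield was preserved, but claiming equal potency might commit it to an inferior process.

The cells furnish PB2, so the segment is unnecessary for either titer. Production at 0.0001 can leave those titers intact while giving much less interfering RNA and suppression more than ten times weaker. Particles lacking the segment probably multiply when few cells are co-infected.

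Before switching, the group should compare deletion-junction copies, normalized to segments 5 and 8, in both batches. It should then challenge ordinary cells at multiplicity 0.01 and let the reduction in plaque output decide.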